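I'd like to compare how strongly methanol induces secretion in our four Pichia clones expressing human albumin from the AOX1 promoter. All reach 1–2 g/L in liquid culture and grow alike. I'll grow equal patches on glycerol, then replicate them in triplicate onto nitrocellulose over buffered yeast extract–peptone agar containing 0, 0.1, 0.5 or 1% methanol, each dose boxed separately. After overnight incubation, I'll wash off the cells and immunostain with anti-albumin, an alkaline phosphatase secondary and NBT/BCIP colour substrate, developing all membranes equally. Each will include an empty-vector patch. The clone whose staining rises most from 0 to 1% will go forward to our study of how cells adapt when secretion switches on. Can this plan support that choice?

If one clone induces more strongly, you would hope to see its patch darken most between 0 and 1% methanol. Could a clone win without being the best inducer? Similar growth and equal patches limit biomass differences, separate boxes stop methanol vapour passing between doses, and the empty vector reveals staining unrelated to albumin.

That leaves whether colour tracks the amount secreted. Your clones reach 1–2 g/L, or 1–2 µg per microlitre. An overnight patch is not a liquid culture, but the equivalent of just one microlitre would put a microgram on the membrane. Alkaline phosphatase with NBT/BCIP detects nanograms or less and flattens out as precipitate accumulates. There is therefore a serious risk that all your induced patches will be near maximum darkness. Equal development and triplicates would simply reproduce that ceiling.

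The 0% patches may not be blank either. Once the glycerol is gone, AOX1 is partly derepressed, and even a small fraction of your induced output could stain clearly. The empty vector cannot correct for this, because the signal is real albumin. If the 1% patches saturate, the largest rise will belong to the clone with the palest baseline, which could just be your weakest secretor.

The intermediate doses would not reliably expose this, since a plateau could mean either full induction or a saturated stain. Shorter development might help, but would not establish that capture and staining are proportional to secretion.

As it stands, then, the plan cannot support your choice. Instead, shift glycerol-grown cells at equal density into replicate liquid cultures at the four methanol doses, and measure overnight supernatants by albumin ELISA, diluted into the range of a standard curve. Take forward the clone with the largest increase in albumin per unit biomass.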